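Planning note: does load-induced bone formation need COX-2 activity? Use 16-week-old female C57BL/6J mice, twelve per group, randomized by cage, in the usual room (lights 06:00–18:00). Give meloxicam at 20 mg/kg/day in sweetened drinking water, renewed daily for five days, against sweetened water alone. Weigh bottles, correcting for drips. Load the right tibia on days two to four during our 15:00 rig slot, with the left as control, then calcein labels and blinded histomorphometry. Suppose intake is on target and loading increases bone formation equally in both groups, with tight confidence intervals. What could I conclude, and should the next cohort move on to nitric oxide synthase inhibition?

Bottle weights would establish how much meloxicam the mice took each day, and sweetening both bottles removes the vehicle as an explanation. The contralateral tibia and blinded scoring protect the measurement, while tight intervals, calculated with cage as the randomized unit, would answer the worry about power. None of this shows that COX-2 was inhibited when the bone was loaded.

A daily dose in drinking water stands in for continuous exposure when drinking is spread out or the drug lasts long enough to bridge the gaps. Meloxicam's reputation for daylong cover comes from species such as humans and dogs, where its half-life approaches a day. Mice clear it within hours and do most of their drinking in the dark. At 15:00 they are nine hours into the light phase, so all three loading sessions probably fall near the daily trough. Prostaglandin release begins within minutes of loading, and that early signal could be delivered before drinking picks up at 18:00.

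The dose is generous and mice do sip during the day, so some inhibition may persist. But five days of treatment will build up little of a rapidly cleared drug, and daily intake cannot reveal afternoon exposure. Equal bone formation would therefore show only that this regimen did not alter the response. It could mean either that COX-2 is dispensable or that the enzyme was active when needed.

I would not move on to nitric oxide synthase on that result. Keep the rig slot, but give meloxicam or vehicle by injection 30 to 60 minutes before each session. First confirm in a few spare mice that the dose suppresses COX-2-dependent PGE2 production, using stimulated blood drawn at loading time and a few hours later. If suppression is weak or brief, adjust the dose or add a second injection before starting the cohort. If it holds and bone formation is still unaffected, you would have good grounds to call COX-2 activity around loading unnecessary in this model and to turn to nitric oxide.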